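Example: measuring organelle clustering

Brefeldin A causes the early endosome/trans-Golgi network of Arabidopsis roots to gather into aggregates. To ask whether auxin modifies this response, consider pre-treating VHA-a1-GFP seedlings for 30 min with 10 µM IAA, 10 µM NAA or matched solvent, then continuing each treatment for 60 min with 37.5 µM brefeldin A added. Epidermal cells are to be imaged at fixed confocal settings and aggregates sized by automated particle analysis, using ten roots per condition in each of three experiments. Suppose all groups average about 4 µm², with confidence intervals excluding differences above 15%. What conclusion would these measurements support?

Your material is the one in which this plant assay is best established. It needs cells whose early endosome/trans-Golgi network clusters in brefeldin A, ready access for the drug, and a marker that stays with the compartment. Brefeldin responses differ among species and tissues, but Arabidopsis root epidermis meets these requirements, and 37.5 µM for an hour is within the usual range.

I did consider whether auxin could move VHA-a1-GFP elsewhere, so that you were sizing a different structure. VHA-a1 is an integral membrane subunit of the resident proton pump, so it cannot simply dissociate as a coat protein can. Much of it would have to be rerouted or degraded within 90 minutes, which should produce dispersed or vacuolar signal, or smaller apparent aggregates at fixed settings. For relocation to hide a real effect, it would have to restore the control size almost exactly with both auxins. That is unlikely.

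Optical resolution is not a serious limit either. An area of 4 µm² corresponds to a diameter of roughly 2.3 µm, about ten times the lateral resolution of a good confocal objective, so blur would not force different aggregates to the same size.

You could conclude that, under this treatment schedule, neither 10 µM IAA nor 10 µM NAA changes the mean size of brefeldin-induced VHA-a1 aggregates in root epidermal cells by more than about 15%. That is an informative negative result, supporting essentially normal clustering of this compartment at the dose and time tested. It does not address how much endocytosed cargo, such as PIN protein, reaches the aggregates, which is a separate measurement.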